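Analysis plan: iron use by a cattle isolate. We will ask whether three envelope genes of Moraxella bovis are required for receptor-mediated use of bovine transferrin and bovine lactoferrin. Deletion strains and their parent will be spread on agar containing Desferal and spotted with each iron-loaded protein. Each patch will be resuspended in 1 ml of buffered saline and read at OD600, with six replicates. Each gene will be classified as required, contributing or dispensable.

Before classifying genes, we will titrate Desferal separately for each protein, starting with 10–50 µg/ml. A concentration qualifies only if the matching receptor-null mutant fails while the parent grows strongly. Lawn suppression is insufficient, because receptor-independent growth can persist at the spot and conceal a requirement. Deletions will be scored at both extremes of the qualifying range. Failure at both suggests a required gene, pending complementation, and normal growth at both indicates a dispensable one. Failure only at the upper extreme suggests a contributing gene. Runs where the receptor mutant grows will be repeated with more chelator.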